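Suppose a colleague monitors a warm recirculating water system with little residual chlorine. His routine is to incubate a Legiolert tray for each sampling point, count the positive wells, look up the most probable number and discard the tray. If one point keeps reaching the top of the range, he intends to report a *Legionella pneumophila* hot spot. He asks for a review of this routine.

The routine throws away the trays before establishing what grew in them. In this kind of plumbing, false positives can saturate one point repeatedly while another gives true positives. Neither repetition nor confirmation elsewhere therefore establishes a hot spot. The likely cause is other bacteria reacting with the substrate. The pattern is known from a single port on a PVC loop treated with copper and silver, and its frequency is unknown, so he needs to check his own system.

1. Retain trays from every location at the start. Afterward, retain any that are saturated, surprising or decisive. This is the change that matters most.
2. Choose five to ten positive wells at random from each tray, and test them by *L. pneumophila* qPCR.
3. Include an aliquot spiked with *L. pneumophila*. If it does not amplify, dilute or purify the well contents and repeat before interpreting any negatives.
4. If an independent comparison is worth the labor, collect 1 L and concentrate 850 mL on a 0.45 µm filter for qPCR and plating on buffered charcoal yeast extract agar. Plate with and without 30 minutes at 50°C, and incubate at 36°C for 5 days. Saturated trays beside plates without *L. pneumophila* point to interference.

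Testing wells will not give him a corrected concentration. False positives also do not show that the pathogen is absent, and qPCR cannot tell live cells from dead ones. If vulnerable people need urgent protection, it should go ahead without waiting.

For locations that consistently confirm, he should report the most probable number and move to spot checks, rechecking when conditions change. Where wells fail while the spike amplifies, he should report the number as unreliable, continue confirming those trays, and base any treatment verdict on plates and confirmed results.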